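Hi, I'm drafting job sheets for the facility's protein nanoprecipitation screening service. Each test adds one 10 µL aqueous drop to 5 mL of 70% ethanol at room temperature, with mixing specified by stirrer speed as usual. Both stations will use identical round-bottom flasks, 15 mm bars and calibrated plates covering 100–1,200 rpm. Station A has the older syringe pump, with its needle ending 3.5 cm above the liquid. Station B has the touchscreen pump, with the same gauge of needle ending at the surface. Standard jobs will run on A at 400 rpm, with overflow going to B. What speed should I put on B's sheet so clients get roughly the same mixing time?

With identical flasks, bars and liquid, 400 rpm gives me the same bulk circulation at both stations. But precipitation begins as the drop first meets the ethanol, so I need to know whether the stirrer controls that first encounter.

A 10 µL drop is about 2.7 mm across. Falling 3.5 cm on A, it arrives at roughly 0.8 m/s with 3.4 µJ of kinetic energy and travels its own diameter in about 3 ms. Its inertia exceeds surface tension forces by a factor of a few tens, enough to open a cavity and drive the drop into the bath. By comparison, the bar tip moves at 0.3 m/s, and one revolution takes 150 ms.

Taking a power number near one, I get about 0.2 mW from the stirrer, or 0.05 W/kg across the flask. If the impact energy dissipates in roughly 0.1 mL over 20 ms, it supplies nearly 2 W/kg just where the protein is. That volume and duration are guesses, but even a tenfold overestimate leaves impact important.

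On B there is no fall. The liquid touches the bath as it emerges, so it may also feed in at the pump's pace without ever forming a full drop. Surface tension gradients and the density difference will help it mix, but both also act on A, so I cannot count on them to replace the impact.

Could I compensate with speed? Stirring power scales roughly with speed cubed, so a fortyfold increase needs about 1,400 rpm. That is too uncertain to use as a setting and already beyond the plate's range. Approaching it in 5 mL would also pull a vortex, moving the surface away from the needle.

I see a substantial risk that B would mix differently, and give different particles, at any speed I specified with its present geometry. I would write 400 rpm on B's sheet and require its needle to be raised to 3.5 cm above the liquid, over the same landing point as A.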